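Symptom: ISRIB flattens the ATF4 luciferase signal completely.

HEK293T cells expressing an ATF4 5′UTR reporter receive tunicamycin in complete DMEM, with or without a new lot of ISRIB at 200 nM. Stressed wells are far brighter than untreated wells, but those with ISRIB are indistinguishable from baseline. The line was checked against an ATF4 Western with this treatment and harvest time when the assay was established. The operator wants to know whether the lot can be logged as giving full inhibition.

Interpretation: This is the expected behavior of active ISRIB. A flat reporter can mislead when cells are starved of cysteine and methionine. In that setting luciferase is only weakly induced and can return to baseline while part of the endogenous ATF4 response remains, so a separate calibration by blot is needed.

These cells received tunicamycin in complete medium. Under that ER stress, 200 nM ISRIB essentially blocks both reporter and protein in HEK293T cells, and the assay is being used under the conditions in which it was validated. The reading can be taken at face value.

Action: Average the replicates and compute (S − I)/(S − U), using tunicamycin alone for S, tunicamycin plus ISRIB for I, and untreated wells for U. The strong induction gives a sound denominator, provided that replicate scatter is ordinary. A value near 1 indicates an essentially full block. Log the lot as active, along with the stressor, dose and harvest time. No additional Western is required.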